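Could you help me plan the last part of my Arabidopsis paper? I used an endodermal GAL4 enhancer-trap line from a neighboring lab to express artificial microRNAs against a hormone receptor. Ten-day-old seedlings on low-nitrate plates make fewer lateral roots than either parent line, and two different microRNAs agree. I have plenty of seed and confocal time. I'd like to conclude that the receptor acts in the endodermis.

Start by establishing which cells your line reaches where lateral roots form. Its "endodermal" description may reflect younger root tips on standard medium. Both microRNAs depend on the same driver, so their agreement cannot exclude an effect in the pericycle or cortex.

1. Introduce a UAS nuclear reporter and grow seedlings with your experimental medium, light and temperature.
2. Image the full root thickness in the branching region at ten days, and earlier while those roots are initiating. Score tips separately.
3. Assign cells to layers using a wall stain, without consulting the reporter.
4. For every layer, calculate coverage as labeled cells over total cells. Then calculate specificity as labeled endodermal cells over all labeled cells.
5. Word the conclusion to include each layer with substantial labeling.

If expression is essentially confined to the endodermis, your claim is supported. If another layer is labeled, the receptor could act in either or both. In that case, repeat the knockdown with drivers that separate those layers, after counting their patterns too.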